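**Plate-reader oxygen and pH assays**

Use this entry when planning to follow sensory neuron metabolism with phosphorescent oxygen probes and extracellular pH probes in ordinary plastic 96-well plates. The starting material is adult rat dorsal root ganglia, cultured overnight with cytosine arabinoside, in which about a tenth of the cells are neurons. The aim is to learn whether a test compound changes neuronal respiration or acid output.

1. Postpone purification. These cultures respire and acidify little without their neurons, whose bulk may explain the imbalance.
2. Soon after seeding, flush spare compound and vehicle wells repeatedly with medium, since neurons detach most easily.
3. Read flushed and mixed wells together the next day, so conditions match.
4. Count with NeuN and DAPI, because flushing can change non-neuronal numbers.
5. Scale each flushed rate to the mixed well's non-neuronal count and divide by the mixed rate to estimate those cells' share.
6. If that share cannot explain the compound's effect, continue with mixed cultures.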